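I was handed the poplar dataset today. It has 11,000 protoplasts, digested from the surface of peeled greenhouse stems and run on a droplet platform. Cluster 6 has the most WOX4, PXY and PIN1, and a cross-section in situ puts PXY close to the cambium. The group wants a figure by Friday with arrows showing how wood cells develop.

I should identify rays, vessels and fibers before drawing arrows. Peeling removes most initials, so cluster 6 could be ray parenchyma, an endpoint expressing those same genes. Rays cross young xylem, so the in situ cannot exclude that. I'll correlate every cluster with whole transcriptomes of the three microdissected cell types, count shared upregulated genes, and accept labels where both measures agree. If 6 matches rays, its arrow points inward, and I'll seek origins among the remaining clusters. Other labs report mixed results, so this needs testing on our own stems.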